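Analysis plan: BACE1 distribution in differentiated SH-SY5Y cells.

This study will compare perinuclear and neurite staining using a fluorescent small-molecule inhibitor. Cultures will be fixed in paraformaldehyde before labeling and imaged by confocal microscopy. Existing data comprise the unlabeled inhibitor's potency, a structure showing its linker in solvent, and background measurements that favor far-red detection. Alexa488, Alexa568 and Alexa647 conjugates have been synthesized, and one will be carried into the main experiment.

We will select the conjugate by binding first and autofluorescence second. Even on an exposed linker, the dye belongs to the ligand, and Alexa647 can leave a probe over a hundred times weaker than either rhodamine does. Alexa488 is the provisional choice. Because that ranking may not transfer between inhibitors, we will measure all three IC50 values alongside the parent in one assay, including probe-only wells. Acceptance requires staining in fixed cultures that 2 µM unlabeled inhibitor blocks. Live-cell staining will not qualify a probe, since weak binders can fail after fixation.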